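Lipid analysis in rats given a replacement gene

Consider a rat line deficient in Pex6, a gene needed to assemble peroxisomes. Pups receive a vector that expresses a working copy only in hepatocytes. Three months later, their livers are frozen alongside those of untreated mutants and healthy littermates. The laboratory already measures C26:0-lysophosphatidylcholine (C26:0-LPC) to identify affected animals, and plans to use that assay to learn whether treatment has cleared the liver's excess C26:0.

Measure total C26:0 after hydrolysis as well, and base the verdict on that result, histology and gene expression. C26:0-LPC is a small pool with its own synthesis, removal and possible supply from other tissues. It can remain at untreated levels for months inside a liver that has otherwise recovered. Sharing a fatty acid does not make two pools respond together, so predict each from its sources and turnover. This expectation comes from limited mouse evidence. Check it in rats by calculating (untreated − treated) / (untreated − wild type) separately for each assay.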